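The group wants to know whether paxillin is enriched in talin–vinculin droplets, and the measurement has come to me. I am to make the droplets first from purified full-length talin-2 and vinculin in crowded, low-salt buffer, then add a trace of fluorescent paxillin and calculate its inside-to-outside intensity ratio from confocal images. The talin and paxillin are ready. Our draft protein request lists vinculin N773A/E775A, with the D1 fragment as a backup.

A partition ratio needs droplets, and I expect none from either listed construct. N773A/E775A leaves one of vinculin's two head–tail contacts holding, while D1 probably cannot bridge talin dimers. An evenly lit field would therefore tell me nothing about paxillin. I will request full-length vinculin combining N773A/E775A with K944Q/R945Q/K1061Q, which releases both contacts and can condense closed talin-2. Once I see fusing droplets without paxillin, I will add it and measure background-subtracted ratios at one fixed age, reporting that they apply to this mutant scaffold.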